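A measure fed by two traits can credit one with the other's work. I've been reading about brain MRI, where regions with more splayed fibres also tend to have less myelin. Regress the signal on splaying alone, and the slope carries a density effect, which can make the wrong explanation win confidently.

Visual search has the same trouble. Scores for learning to ignore a distraction run higher in distractible people, who have more to suppress. A link between that score and another ability may then owe nothing to learning.

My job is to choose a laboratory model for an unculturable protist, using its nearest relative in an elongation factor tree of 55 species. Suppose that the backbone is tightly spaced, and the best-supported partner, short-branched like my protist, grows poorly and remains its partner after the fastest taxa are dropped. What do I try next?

I'd be reading support as pure kinship, although any other trait that raises it will favour pairs sharing that trait. In place of myelin or distractibility, I have evolutionary rate. The least diverged sequences can probably end up together simply because their faster relatives are pulled elsewhere. I might struggle to culture the wrong organism.

Before changing media, I'll ask whether divergence alone predicts the pair. Ignoring my tree, I'll tally unique changes at otherwise conserved columns and let parsimony place 100 random sequences individually, as these seek out divergent branches. Groups catching at least 5% come out, and I'll repeat about four times, because extremes conceal moderate cases. If my two keep ranking slowest, their pairing is unproven, and I'll want shared indels or other genes before choosing.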